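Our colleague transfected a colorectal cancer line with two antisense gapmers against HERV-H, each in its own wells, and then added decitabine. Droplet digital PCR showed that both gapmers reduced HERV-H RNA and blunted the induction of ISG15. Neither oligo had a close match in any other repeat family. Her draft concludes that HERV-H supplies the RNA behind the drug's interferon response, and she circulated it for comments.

The draft needs measurements of other endogenous retroviruses before it can name the source. Their promoters can respond to interferon and NF-κB, so removing some HERV-H RNA could weaken signaling and pull down unrelated families that supply much of the stimulus. Two concordant gapmers make accidental hybridization less likely, but both would set off this feedback. The mechanism is unconfirmed and the evidence for such spread is slim, so she should check directly.

She should choose roughly five families that decitabine induces in this line, deliberately including distant ones. Each assay should sit in a conserved region of a cluster of copies and must not detect HERV-H. She should then run each gapmer and the control oligo, with and without drug, alongside reactions lacking reverse transcriptase. For every family, she should divide its concentration by that of the reference genes, then divide by the same ratio in the matched control.

A family counts as unaffected only if its confidence interval rules out an important reduction. If others fall, the conclusion should read, "Targeting HERV-H lowered several families and blunted ISG15 induction." Otherwise, she can claim specificity among those assayed.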